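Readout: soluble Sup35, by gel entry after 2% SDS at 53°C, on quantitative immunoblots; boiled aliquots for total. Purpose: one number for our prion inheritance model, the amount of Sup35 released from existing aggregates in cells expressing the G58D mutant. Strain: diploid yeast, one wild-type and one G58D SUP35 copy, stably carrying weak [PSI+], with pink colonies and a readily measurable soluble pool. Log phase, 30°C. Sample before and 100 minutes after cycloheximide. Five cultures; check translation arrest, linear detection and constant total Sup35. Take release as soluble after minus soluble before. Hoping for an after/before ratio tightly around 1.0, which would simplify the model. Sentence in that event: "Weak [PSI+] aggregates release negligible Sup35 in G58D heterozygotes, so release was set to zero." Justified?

Your checks cover the main measurement problems. Confirmed arrest excludes new synthesis, constant total Sup35 excludes appreciable degradation, and linear detection of a readily measurable pool means that a real change should be visible. A tight ratio of 1.0 would therefore show that the soluble pool stayed the same size.

What sets that size, though? Release adds to it, while incorporation into aggregates drains it. Cycloheximide stops translation, but existing fibril ends can still capture soluble Sup35. Your subtraction therefore gives release minus capture, and equals release only if capture is negligible.

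Your strain argues against that. To carry [PSI+] stably, growing cells must double their aggregated Sup35 every generation, drawing on the soluble pool. Since 100 minutes is roughly one generation, net incorporation over that time is normally comparable to the entire starting aggregate pool. Even with weak [PSI+] and G58D slowing conversion, this requirement holds, and your soluble pool leaves plenty of substrate for capture after arrest.

So if release were zero, you should expect soluble Sup35 to fall once its supply was cut off. A flat result could instead mean that substantial release is balancing continued capture. It could also mean that both stop during arrest, for example if aggregate dynamics depend on ongoing translation, but that would not establish zero release in growing cells. More replicates cannot separate these possibilities.

The sentence would not be justified, and setting release to zero could remove a process that matters for inheritance. If you get that result, write: "Soluble Sup35 showed no net change during 100 minutes of translation arrest in weak [PSI+] G58D heterozygotes." Keep release as a free parameter, and use the result only to constrain release and capture to be approximately equal under cycloheximide.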